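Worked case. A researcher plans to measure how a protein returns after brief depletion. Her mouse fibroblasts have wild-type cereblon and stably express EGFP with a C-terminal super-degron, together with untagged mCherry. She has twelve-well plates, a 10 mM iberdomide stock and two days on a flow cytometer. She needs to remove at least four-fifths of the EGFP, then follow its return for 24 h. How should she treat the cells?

The experiment asks two things of one treatment: it must act, and it must stop acting. Conditions chosen for the first purpose alone tend to be generous. However, two doses that look nearly identical while present can behave quite differently once withdrawn, probably because the larger leaves enough behind to remain active.

Here the generous choice would be 100 nM to 1 μM iberdomide. Its consequence has a shape that could not be guessed from principle: EGFP increases at 3 h after washout, then decreases by 6 h, whether or not the cells get a second wash. A steadily rising curve fitted through those points would present an after-effect of dosing as slow protein replacement.

She should therefore select the concentration by how well the cells recover from it, beginning with 10 nM for 6 h. This works nearly as fast as a hundred times more and removes about 85% of the signal, which meets her requirement. She then rinses, adds drug-free medium, and handles vehicle wells identically. Samples are taken before treatment and at 0, 3, 6 and 24 h after washout, with extra ones in the first three hours to obtain a rate. For each, she divides background-subtracted EGFP by mCherry, and then by the vehicle value.

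She can expect roughly 70% of baseline at both 3 and 24 h. Should the 6 h value dip, she should reduce the dose before adding washes.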